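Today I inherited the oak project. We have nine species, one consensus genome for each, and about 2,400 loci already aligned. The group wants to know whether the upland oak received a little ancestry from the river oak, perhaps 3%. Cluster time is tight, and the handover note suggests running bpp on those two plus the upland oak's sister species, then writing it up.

With single sequences, a signal this small could look decisive in three species and disappear in nine, or shift when other gene flow is modelled. Agreement among triplets wouldn't protect me. I'll launch all nine first on a fixed tree, splitting the loci into random halves. Meanwhile I'll run triplets and sets of about five, fitting the five- and nine-species sets with and without the major events elsewhere. I'll claim introgression only if the Bayes factor stays above 100 throughout. Conflicting verdicts mean "unresolved", since even the full run could be wrong.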